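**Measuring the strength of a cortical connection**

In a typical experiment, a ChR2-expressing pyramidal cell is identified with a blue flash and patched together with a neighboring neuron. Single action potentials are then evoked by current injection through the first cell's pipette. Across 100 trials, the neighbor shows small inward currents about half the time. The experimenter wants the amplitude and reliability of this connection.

Small currents with frequent failures deserve caution when brief, dim light excites a terminal directly, because release may be incomplete. Evidence for this is mixed, and one tests it by increasing the light until success amplitude plateaus.

Here, however, the pipette triggers every spike, and each reaches the terminals by normal propagation. The standard analysis applies. Align the sweeps to the presynaptic spike, report the fraction that fail, and average the successes to obtain their amplitude. Average all sweeps for the mean strength of the connection. No optical calibration is needed.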